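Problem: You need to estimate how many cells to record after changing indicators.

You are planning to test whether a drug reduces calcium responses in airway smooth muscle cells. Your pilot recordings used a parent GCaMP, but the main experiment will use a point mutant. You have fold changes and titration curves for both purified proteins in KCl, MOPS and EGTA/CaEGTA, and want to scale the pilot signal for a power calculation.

Likely difficulty: These curves cannot supply a reliable scaling factor, because the buffers contain no magnesium. At millimolar levels, Mg²⁺ can multiply a sensor's calcium-free brightness several times while its ceiling stays fixed. Parent and point mutant may differ sharply in this respect, and the error would pass into your sample size wherever measurement noise matters.

Remedy: Measure both proteins at matched concentration and cytosolic pH, with zero and saturating calcium, each with and without 1 mM free Mg²⁺ after allowing for chelation. With magnesium present, obtain R = Fsaturated/Fcalcium-free and titrate for Kd and the Hill coefficient n. At resting calcium c, calculate θ = cⁿ/(Kdⁿ + cⁿ), then maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. Use the mutant-to-parent ratio as a provisional scale for near-maximal responses.

Check: This behavior is documented for only a few GCaMPs, and advantages vary with cell type. Record both sensors in your muscle cells with ionomycin and your agonist, then set the sample size from the mutant's observed response and variability.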